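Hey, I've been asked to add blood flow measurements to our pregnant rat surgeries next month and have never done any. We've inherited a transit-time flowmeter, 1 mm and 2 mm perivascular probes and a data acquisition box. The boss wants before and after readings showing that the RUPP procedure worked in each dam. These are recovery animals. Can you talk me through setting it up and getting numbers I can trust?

I'd measure on the abdominal aorta just below the clip site, before and after clipping, within the same surgery. The 2 mm probe is the likely fit, since the vessel should sit in the window without being squeezed. The 1 mm is usually too tight there and too large for reliable readings from individual uterine vessels.

This week, check that the probes and any calibration keys match the meter. In still, bubble-free saline, each should show good signal and nearly zero flow. Calibrate the acquisition channel with the meter's zero and scale outputs, and sample at 1 kHz. Make sure your protocol covers the measurements, then practice on a few nonrecovery animals. Sterilize the probes by the manufacturer's method, and don't autoclave them.

In surgery, hold the dam at 37°C on steady isoflurane, usually 1.5 to 2%. Gently free enough aorta from the vena cava for both clip and probe, removing fat because it degrades the signal. Fill the window with sterile acoustic gel and support the cable so the probe sits square without pulling. A holder helps enormously. Allow about five minutes to settle, then average 30 to 60 seconds. Place the aortic and ovarian clips without moving the probe, and repeat at a fixed time, say five minutes later. Treat shams identically.

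Expect a pulsatile baseline on the order of 10 ml/min. The usual 0.20 to 0.23 mm clip nearly occludes the aorta, so an immediate fall of roughly 80 to 90% is normal. The often quoted 40% doesn't describe acute aortic flow, so don't adjust clips to hit that for conventional RUPP. It would take a gap of roughly 0.43 mm, calibrated with your probe, and may not give the same hypertension. Poor signal usually means air or fat, while drifting flow suggests cooling, anesthetic depth or spasm. If flow is nearly zero, a few seconds of complete occlusion will distinguish residual flow from offset.

Tell your boss what size of fall to expect, and that this verifies the aortic clip, but doesn't test the ovarian clips or measure placental flow. Set acceptance limits from your pilot, and confirm the model with day 19 pressure, fetal weights and clip positions.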